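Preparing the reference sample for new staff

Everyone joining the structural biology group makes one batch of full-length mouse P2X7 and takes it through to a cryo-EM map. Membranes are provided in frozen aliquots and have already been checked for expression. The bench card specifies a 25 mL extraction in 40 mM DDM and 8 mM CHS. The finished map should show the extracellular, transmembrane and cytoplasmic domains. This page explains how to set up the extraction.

1. Read the species on the aliquot. Human P2X7 needs about 17 mM cholesteryl hemisuccinate (CHS), because its cytoplasmic density fades when sterol is scarce. This sample is mouse, so follow the card unchanged.
2. Sonicate 511 mg DDM and 122 mg CHS Tris salt in buffer until dissolved, since CHS goes into solution slowly.
3. Combine with homogenized membranes to make 25 mL. The resulting 40 mM DDM and 8 mM CHS are sufficient for the mouse receptor.
4. Mix for the customary 90 minutes, staying at 4 °C to limit degradation.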